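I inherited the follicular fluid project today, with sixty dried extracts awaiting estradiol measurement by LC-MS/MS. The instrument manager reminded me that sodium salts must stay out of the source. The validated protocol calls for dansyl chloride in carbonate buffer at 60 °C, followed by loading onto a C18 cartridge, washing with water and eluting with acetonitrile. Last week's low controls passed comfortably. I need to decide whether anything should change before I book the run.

My first question is whether I need a different base. If the reaction mixture went straight into the instrument, I would replace carbonate with quinuclidine in acetonitrile, since the obvious substitute, DMAP, gives less product with sulfonyl chlorides despite working with an activated aryl fluoride. Here, though, the cartridge comes after the reaction, and the water wash removes the salts before injection. The controls show that sensitivity is adequate with that cleanup included. I will keep the carbonate buffer, follow the protocol as written and book the run.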